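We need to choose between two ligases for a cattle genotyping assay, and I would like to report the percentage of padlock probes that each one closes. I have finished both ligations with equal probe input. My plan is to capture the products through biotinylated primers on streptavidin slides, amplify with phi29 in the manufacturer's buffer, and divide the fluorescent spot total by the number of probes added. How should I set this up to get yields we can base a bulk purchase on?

Your yields depend on each captured circle appearing once, so change the amplification mix first. In plain buffer, products on streptavidin glass flatten into weak, uneven objects with multiple peaks. Some vanish below threshold and others are split, and you would attribute those errors to ligation. With 15% PEG 4000, you get about one bright, round spot per captured circle. Compaction oligonucleotides are much less effective.

For each well, combine 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water. Incubate sealed and humidified for two hours at 37 °C, then wash, stain and image at least three fields. The optimum may differ on your slides, so first check counts, brightness and roundness at 0, 10, 15 and 20%.

Multiply mean spots per field by well area over field area. Divide by the capture fraction, which is (input circles − unbound circles)/input circles, measured by digital PCR across the ligation junction. Expect about half. Finally, divide by probes loaded to obtain each ligase's yield.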